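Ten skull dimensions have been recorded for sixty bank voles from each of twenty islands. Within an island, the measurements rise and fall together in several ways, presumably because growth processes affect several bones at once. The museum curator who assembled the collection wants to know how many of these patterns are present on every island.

Each skull reflects species-wide growth processes, local ones and noise. Island i's standardized data are thus Xᵢ = GᵢCᵀ + HᵢBᵢᵀ + Eᵢ, with uncorrelated, unit-variance scores Gᵢ and Hᵢ, shared loadings C and local loadings Bᵢ.

Separate PCAs mix all three terms, so an identical C often yields congruence below .95, however well rotated. Yet imposing a true equality loses only fitted noise.

Hence, minimize Σ‖Eᵢ‖² jointly, holding the component total fixed while moving columns into C one at a time. The count reached before fit deteriorates markedly estimates how many are shared, although near-identical local patterns may be included.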